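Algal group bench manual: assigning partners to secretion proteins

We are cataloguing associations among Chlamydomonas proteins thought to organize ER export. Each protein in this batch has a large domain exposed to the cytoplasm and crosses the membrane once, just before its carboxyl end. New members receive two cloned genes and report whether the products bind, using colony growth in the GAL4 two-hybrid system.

1. Start with uncut proteins carrying N-terminal GAL4 fusions, in both orientations. Their membrane anchors may be essential for the signal and need not block a nuclear readout.
2. Plate anchorless versions beside them and verify expression. This shows whether the anchor matters, whereas testing soluble pieces alone can miss real partners.
3. Challenge each protein with empty vector and an unrelated ER protein anchored the same way, because growth counts only when selective.
4. Record each comparison. Evidence beyond one land-plant family is sparse, so assume no outcome for algae.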